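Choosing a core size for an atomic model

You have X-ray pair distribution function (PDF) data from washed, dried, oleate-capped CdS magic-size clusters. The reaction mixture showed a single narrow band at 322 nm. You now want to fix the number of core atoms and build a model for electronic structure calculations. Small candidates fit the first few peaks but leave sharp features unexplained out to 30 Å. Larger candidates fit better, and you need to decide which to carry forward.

Remake the powder with phenylacetate ligands before choosing any model. Oleate clusters can partly become ordinary quantum dots while being purified, which a spectrum of the reaction mixture cannot reveal. Order at 30 Å suggests such dots, and fitting it would inflate the atom count used in every later calculation. The converted fraction is unknown, so there is no standard correction.

1. Use phenylacetic acid to prepare the cadmium precursor.

2. Start from the oleate conditions of 4:1 cadmium to elemental sulfur, 30 mmol/kg sulfur in octadecene, and 20 minutes at 180 °C under nitrogen. Adjust for solubility and reactivity, ending the heating before dots nucleate.

3. Incubate until absorption plateaus. With oleate, 60 °C yields the 322 nm isomer, whereas about 20 hours at 4 °C yields the 311 nm one.

4. Rehearse the washing on an aliquot. Three volumes of isopropanol per volume of toluene precipitates oleate clusters, but try an aprotic antisolvent too, as alcohols can favor 311 nm. Wash only enough to remove free ligand.

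5. Compare spectra before washing, after every wash and after drying. Require an unshifted band about 10 nm wide and no new long-wavelength absorption. Results differ among laboratories, so this is your test of whether phenylacetate works for you.

6. Vacuum-dry quickly and measure soon, controlling temperature throughout, including storage. Powder can pass from 322 to 311 nm at 15 °C and back at 50 °C, so chilling could leave you modeling the wrong isomer. Time the change in your batch.

7. Record absorption again after scattering. Check that sharp correlations end by 10–20 Å and that the feature near 8 Å is split, as expected for 322 nm. Peaks near 2.46 and 4.15 Å occur in both isomers and cannot distinguish them.

Fit the core size only to data that pass these checks.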